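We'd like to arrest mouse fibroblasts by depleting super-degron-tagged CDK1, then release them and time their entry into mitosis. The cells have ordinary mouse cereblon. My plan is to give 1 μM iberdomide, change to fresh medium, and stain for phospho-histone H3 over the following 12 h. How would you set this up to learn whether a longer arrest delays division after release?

Check that CDK1 returns and stays before interpreting any delay. In mouse fibroblasts, tagged EGFP rebounds 3 h after removal of 0.1 or 1 μM, only to drop at 6 h. At 10 nM it depletes almost as fast and recovers stably to about 70%. CDK1 may differ, but a similar drop could mimic slow release.

Treat for 6 h with vehicle, 10 nM and 1 μM, wash equally, and blot CDK1 and a reference 0, 3, 6 and 24 h later. Proceed with 10 nM if it arrests the cells and alone gives lasting recovery.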